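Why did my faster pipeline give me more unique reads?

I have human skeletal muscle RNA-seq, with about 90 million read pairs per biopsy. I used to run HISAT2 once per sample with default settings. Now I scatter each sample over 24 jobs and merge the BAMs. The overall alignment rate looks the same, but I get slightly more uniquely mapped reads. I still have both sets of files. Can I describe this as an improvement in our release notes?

Claim the speed, but do not claim better mapping. HISAT2 reuses splice sites discovered earlier in a run, and each of your jobs discovers its own smaller set. You might expect extra junctions to settle ties, but they seem mostly to expose other places a read could fit. Your jobs miss some of those places, so ambiguous reads get labelled unique.

With a few dozen jobs, expect roughly 1–2% more unique reads and around a tenth fewer secondary alignments. Alignment rate hides this, moving by less than a tenth of a percentage point.

Using your two sets of BAMs, count unique reads, multimapped reads and secondary alignments, and calculate 100 × (merged − unsplit) / unsplit for each. In raw counts, the lost multimappers should nearly cancel the unique gain. Then match unique reads by name and mate, count changes of chromosome or position, and compare mismatch rates.

Those rough sizes rest on limited evidence, and the explanation is inferred, so your own comparison matters. For production, use a few multithreaded processes and divide every biopsy the same way.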